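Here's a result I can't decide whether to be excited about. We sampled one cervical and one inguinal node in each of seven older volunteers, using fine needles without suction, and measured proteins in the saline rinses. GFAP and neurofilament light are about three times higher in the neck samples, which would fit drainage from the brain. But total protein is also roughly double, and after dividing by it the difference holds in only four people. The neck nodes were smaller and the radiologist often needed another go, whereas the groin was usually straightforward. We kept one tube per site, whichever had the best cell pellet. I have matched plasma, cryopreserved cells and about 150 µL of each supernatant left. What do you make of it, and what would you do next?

I wouldn't be excited yet. My best bet is that, by choosing the best pellet, you compared second neck passes with first groin passes. Without suction, a second pass into a node tends to recover more soluble protein, even beyond any blood it picks up, so pass order alone could make the neck look richer. Three times the signal with twice the protein leaves about 1.5-fold, and four of seven is what chance would give. That doesn't exclude drainage, because total protein is a crude denominator.

First, check the procedure records to see whether the biggest differences came from people who needed another go. Then budget your 150 µL for haemoglobin and albumin, which need only a few microlitres, and measure GFAP, neurofilament light and albumin in the matched plasma on the same platforms. Thaw once and aliquot.

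For each rinse, multiply the plasma marker concentration by the ratio of rinse albumin to plasma albumin. That estimates what plasma could contribute, generously, since lymph also contains albumin. If your values are close to it, you have no evidence of enrichment. If they are several times higher, especially in the neck, and don't track haemoglobin, blood is an unlikely explanation, but pass order remains possible. Check also that the groin values are above the quantification limit.

An excess could still be local, because peripheral nerves contain neurofilament light and some Schwann cells express GFAP. A peripheral nerve marker such as peripherin would be a reasonable use of leftover supernatant, though a negative wouldn't settle it. Flow cytometry on the cells can confirm that both sites yielded node. Freezing loses red cells and granulocytes, but scarce monocytes and MAIT cells argue against much blood.

If the excess survives, or the results are ambiguous, repeat with two passes per node in a fixed rinse volume. Keep and number every tube, match node size where possible, and compare like passes. Use the first flush of the second pass by default, even if it looks red, alongside a needleful of finger-prick blood rinsed and processed identically. The size of the pass effect is uncertain, especially in the groin, so assay both passes in a few people. A neck excess in matched second passes, beyond what blood explains, would be worth getting excited about.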